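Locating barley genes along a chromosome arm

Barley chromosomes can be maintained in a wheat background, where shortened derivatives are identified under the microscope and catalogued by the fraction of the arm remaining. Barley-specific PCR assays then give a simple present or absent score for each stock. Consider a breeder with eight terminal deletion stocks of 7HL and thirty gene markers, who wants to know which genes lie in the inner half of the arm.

Presence in the stock broken nearest the midpoint is not enough. Broken chromosomes may retain distal fragments that escape microscopy, as wheat line 4AL-13 does. Score all eight stocks, and accept a gene as proximal only when the midpoint stock and every less deleted stock carry it. Arrange the stocks so that their marker sets nest with the fewest exceptions, letting this override catalogued fraction lengths for both content and breakpoint order. Retest single exceptions. Where several genes persist in one stock but are missing from longer arms, suspect a fragment and map them using the other stocks.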